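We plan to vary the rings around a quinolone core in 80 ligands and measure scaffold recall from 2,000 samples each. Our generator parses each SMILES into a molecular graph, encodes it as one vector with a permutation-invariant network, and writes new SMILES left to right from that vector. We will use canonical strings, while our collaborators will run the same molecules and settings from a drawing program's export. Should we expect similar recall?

Two spellings of one input, feeding a generator that works token by token, can be grounds for caution. Models that read strings and are trained on randomised, aligned pairs probably copy the opening and revise the remainder. With them, a leading substituent can cost recall, and it pays to put the core in front.

For that to happen, though, the written order has to reach the decoder. Your encoder gives the same vector however the atoms are numbered, so the decoder cannot tell whether the quinolone was written first or last.

Expect the two runs to agree within sampling noise. Use your canonical strings, let your collaborators use their export, and compare the recall values directly.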